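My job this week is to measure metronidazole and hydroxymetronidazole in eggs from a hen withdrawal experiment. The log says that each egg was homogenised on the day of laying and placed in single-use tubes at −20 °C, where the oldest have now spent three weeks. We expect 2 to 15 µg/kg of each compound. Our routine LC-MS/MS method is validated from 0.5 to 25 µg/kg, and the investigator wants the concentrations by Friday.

Before choosing a method, I need to consider whether the wait has changed the samples. It does when eggs sit in a refrigerator, where a month can remove more than half of the parent drug and around three quarters of the metabolite. In that case I would have to estimate what remained and perhaps concentrate the extracts, because internal standards added at extraction cannot account for residue already lost.

These eggs, however, went to −20 °C on the day they were laid. Both compounds are stable for a month at that temperature, and three weeks falls within that period. The single-use tubes also mean that each portion is thawed only once. I have no reason to expect a storage loss.

I will use the routine extraction with our usual internal standards, blanks and controls. Matrix-matched calibration from 0.5 to 25 µg/kg covers the expected concentrations with room at both ends. On Friday I will report the values as measured, along with each sample's storage time and temperature.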